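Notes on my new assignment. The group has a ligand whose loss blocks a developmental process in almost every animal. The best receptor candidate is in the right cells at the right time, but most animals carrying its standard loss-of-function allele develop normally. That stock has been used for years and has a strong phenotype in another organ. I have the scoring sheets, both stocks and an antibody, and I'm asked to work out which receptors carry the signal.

My first impulse is to cross in a paralog, or else drop the candidate. Both choices assume that the standard allele makes no protein, and I haven't seen that shown. The other organ doesn't prove it, since that tissue may simply need more receptor. Even a striking double mutant would leave me stuck, because a partial allele can be enhanced from within its own pathway or from a parallel one.

First I'll look up exactly what the lesion removes. If it damages transcription and spares the coding sequence, I'll suspect a leak.

Next I'll blot our tissue at the stage when the process happens. I want wild type on the gel, plus a confirmed null if anyone has one, so I can tell faint receptor from nonspecific bands. Where does our antibody bind? If it sees the C terminus, it will miss N-terminal fragments. I won't lean on total mRNA, which can even rise in a mutant.

If any doubt survives, the budget goes to a true null before any other gene. That is the decision that counts. I'll delete the coding region or disrupt an essential exon that every isoform uses, then verify protein loss. A CRISPR frameshift can spare a shorter isoform, so sequencing the edit isn't enough.

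Then I'll score four genotypes together: new null, standard allele, ligand null and wild type. I'll record how many animals are affected and how badly, repeat with an independent marker, and exclude background effects by rescue, a second null or a deficiency.

If the two nulls match, I need no redundant receptor to explain the original gap. I could claim support for a shared pathway, though binding and co-receptors would remain open questions. If the receptor null is still milder, I'll test other candidates and build the doubles with that verified null.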